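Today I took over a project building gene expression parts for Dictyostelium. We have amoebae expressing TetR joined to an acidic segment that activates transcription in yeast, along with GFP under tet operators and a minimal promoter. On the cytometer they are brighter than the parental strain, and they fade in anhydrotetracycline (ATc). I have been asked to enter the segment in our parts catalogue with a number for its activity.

The number has to describe what the segment adds to TetR. The fade cannot supply it, because ATc takes the complete protein off the operators. In Plasmodium berghei, TetR can turn on a reporter without any added domain. That evidence comes from one reporter design, and the effect may be negligible in amoebae, but I can only find out by measuring it. Success in yeast does not settle the matter either.

So I will make a pair of single-copy strains at one locus, identical except for the presence of the segment, and verify similar TetR protein levels. I will measure both with the parental strain at the same growth stage, with and without drug.

My catalogue value will be (fusion − parental) / (TetR-only − parental), using drug-free mean fluorescence. If TetR-only is essentially dark, I will list the difference between the two engineered strains. I will label the segment active only if its advantage is significant across independent experiments, and record ATc repression in a field of its own.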